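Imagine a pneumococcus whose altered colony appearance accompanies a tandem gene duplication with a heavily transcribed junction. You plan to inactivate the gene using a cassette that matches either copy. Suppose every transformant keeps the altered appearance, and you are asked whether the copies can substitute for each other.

1. Does the unchanged appearance demonstrate substitution?

No. At pneumococcal patA, insertions can all turn up in the first copy, for reasons unknown, and spare the phenotype. That is a possibility here too.

2. What should you check?

Locate each insertion by copy-specific PCR and confirm the duplication by junction PCR, including the parent as a control. Drop double insertions and clones without the junction.

3. What if only the first copy was hit?

Call that copy dispensable, and claim nothing about the second until you have tested it another way.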